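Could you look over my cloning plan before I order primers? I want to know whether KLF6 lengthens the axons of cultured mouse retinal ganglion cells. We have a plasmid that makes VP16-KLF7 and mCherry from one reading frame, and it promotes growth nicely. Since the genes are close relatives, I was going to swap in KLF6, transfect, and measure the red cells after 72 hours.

I would use two plasmids instead. Your swap presumably yields KLF6-2A-mCherry, an arrangement that can remove most of KLF6's growth effect even though it suits VP16-KLF7.

Clone wildtype KLF6 behind CMV, keeping its stop codon and adding no tag. For every 4 µg, add 1 µg of a separate EGFP plasmid, and treat an EBFP control identically. Measure green cells, staining some to confirm elevated KLF6.

The evidence is limited and comes from rat cortical neurons. If you still want the single vector, first show that it lengthens your retinal axons as much as untagged KLF6 does.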